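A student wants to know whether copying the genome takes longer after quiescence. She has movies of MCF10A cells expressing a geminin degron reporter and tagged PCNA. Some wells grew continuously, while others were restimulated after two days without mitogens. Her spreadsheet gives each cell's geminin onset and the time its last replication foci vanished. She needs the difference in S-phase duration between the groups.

Three events produce these measurements. APC/C-Cdh1 switches off at t0, allowing the reporter to build up. Synthesis becomes detectable at t0 + d, and it finishes at t1. The duration of detectable replication is thus S = t1 − t0 − d.

Subtracting one group from the other would cancel d only if they shared it. They do not, since d is close to zero during continuous growth and about an hour in the first cycle after starvation. Comparing t1 − t0 directly would exaggerate any lengthening by about an hour.

To obtain each d, she should film parallel wells, label with EdU for 10–15 minutes while many cells are entering S phase, and fix immediately. Using her original onset detector, she then sorts cells by onset-to-fixation time into 20–30 minute bins, ideally with over 50 cells apiece. The point where median EdU rises and stays above reporter-low G1 cells gives the amount to subtract for that group.

The hour rests on little replication, so she should repeat this calibration. It corrects populations, and very slow synthesis may go unseen.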